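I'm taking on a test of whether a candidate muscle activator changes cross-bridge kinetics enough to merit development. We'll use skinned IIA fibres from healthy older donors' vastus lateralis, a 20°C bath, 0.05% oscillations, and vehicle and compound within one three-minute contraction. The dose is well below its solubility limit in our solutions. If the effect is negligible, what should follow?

Precipitation would be everyone's first thought, but the dose rules that out. What catches my eye is a setting chosen for the sample's survival, far from the one where the answer will be used. Safe ranges get handed down without the procedures that defined them, and may be needlessly narrow for a lighter touch.

Our 20°C reflects fear for fast fibres, whose heat damage probably depends on anchoring and stretching. We barely stretch them. Since responses can change with temperature, we could discard a useful compound, although I can't predict that warming will reveal anything.

My next run would be at 37°C, where IIA fibres can survive this long about as well as slow ones, with roughly 5% excluded. I'll use the full preparation: glutaraldehyde-fixed ends under fresh clips, ATP regeneration, dithiothreitol, one activation at 15°C, then relaxation, a reset to 2.65 µm and warming over 1–2 minutes. I'll plan on 23 IIA fibres for twenty usable, and check that tension loss is no worse with compound than with vehicle.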